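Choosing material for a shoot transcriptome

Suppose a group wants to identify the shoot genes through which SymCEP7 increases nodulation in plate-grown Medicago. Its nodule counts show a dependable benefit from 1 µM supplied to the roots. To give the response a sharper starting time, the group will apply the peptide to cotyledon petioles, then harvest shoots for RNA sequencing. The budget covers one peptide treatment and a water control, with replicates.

The natural first choice is the proven 1 µM, but this would profile plants headed for fewer and later nodules. Petiole application promotes nodulation at 10 pM to 10 nM, has no detectable effect at 100 nM, and inhibits at 1 µM. The greater sensitivity probably comes from bypassing the root endodermis. Genes identified at the root dose could thus be attributed to the wrong outcome.

Plan to sequence the 10 nM treatment, and verify it first. Compare water with each tenfold dose from 1 pM to 1 µM, using about 24 plants apiece. Apply 10 µl to four-day-old seedlings and top up daily for five days. Start no later than inoculation; the two-day lead required by roots is unnecessary. Count early and on day 14, then repeat.

Before making libraries, confirm that 10 nM raises shoot miR2111 precursors at 48 hours in the wild type but not in the cra2 receptor mutant. Keep inoculated siblings of the harvested plants to verify that this batch gains nodules.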